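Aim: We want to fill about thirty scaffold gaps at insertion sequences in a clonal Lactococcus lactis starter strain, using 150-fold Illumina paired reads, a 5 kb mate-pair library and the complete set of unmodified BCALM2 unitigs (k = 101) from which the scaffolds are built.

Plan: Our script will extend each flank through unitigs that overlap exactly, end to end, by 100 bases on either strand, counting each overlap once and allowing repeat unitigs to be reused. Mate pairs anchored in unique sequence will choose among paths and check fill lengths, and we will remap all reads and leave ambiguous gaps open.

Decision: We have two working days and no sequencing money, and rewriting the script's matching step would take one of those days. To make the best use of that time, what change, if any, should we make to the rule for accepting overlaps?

An exact 100-base overlap is how adjacency is defined in a de Bruijn graph at k = 101. BCALM2 merges nonbranching runs of 101-mers and stops at branches, so neighboring unitigs share exactly 100 bases at their ends. By searching both strands, our script should recover the same links that BCALM2 reports.

That would fail if the sequences had been trimmed, polished or filtered by length, because ends would shift and the short connectors between insertion sequence variants would vanish. But we have the complete, unmodified set, and our scaffolds are built from those same unitigs, so the flanks belong to the graph we are searching. Counting each overlap once keeps a link and its reverse complement from looking like two routes, and allowing reuse lets one collapsed repeat serve several gaps.

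Tolerating mismatches would probably hurt. In a clonal strain, well-supported differences between nearly identical unitigs mostly distinguish copies of an element, and blurring them would create false joins. Shorter overlaps could help where missing 101-mers break the graph. However, if our reads are 150 bases long, 150-fold coverage gives roughly 50-fold coverage of 101-mers before errors, so such breaks should be rare. Collapsed repeats will be covered more deeply still. We expect these gaps to come from having too many paths, which a looser rule would only multiply.

The harder step is choosing among those paths. Lactococcal insertion sequences are mostly around 0.8 to 1.5 kb, so 5 kb mate pairs should span single elements comfortably, and pairs with one read inside an element can help assign its variants. Tandem arrays or copies in repeated plasmid sequence may remain unresolved. A different matching rule would supply no new information there, and we already plan to remap the reads and leave ambiguous gaps open.

We should keep the overlap rule unchanged, and we can be confident in that because it follows from how the unitigs were made. Both days can go to running the script and checking the fills as planned.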